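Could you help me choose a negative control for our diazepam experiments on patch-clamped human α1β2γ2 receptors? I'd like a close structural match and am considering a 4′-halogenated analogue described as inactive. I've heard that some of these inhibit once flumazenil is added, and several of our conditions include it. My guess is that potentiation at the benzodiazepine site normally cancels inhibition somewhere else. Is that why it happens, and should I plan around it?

Yes, plan around it. The effect is real at your receptor, with currents ending up some 25–40% under the GABA-plus-flumazenil baseline. The inhibition probably originates outside the classical site, but your cancellation account remains a hypothesis. It is also possible, though less likely, that flumazenil helps produce the drop.

Cross off 4′-chlorodiazepam and 4′-fluorodiazepam, which inhibit even alone. Test the remaining candidates over 0.96–3000 nM, with and without 3000 nM flumazenil, in no fewer than four independent experiments. Pre-apply them, then add 2 µM GABA, keeping flumazenil in both steps of its arm. Include matched vehicles and verify diazepam blockade.

Where current falls, measure GABA alone, with flumazenil, and with flumazenil plus 3000 nM candidate in the same cells. Correct against time-matched wells given flumazenil but no candidate. Record a clear fall below both earlier values as inhibition in the presence of flumazenil, without attributing it to cancellation.

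Choose the closest analogue that is flat in both arms. If none qualifies, accept a poorer structural match and use tofisopam, which stays flat either way.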